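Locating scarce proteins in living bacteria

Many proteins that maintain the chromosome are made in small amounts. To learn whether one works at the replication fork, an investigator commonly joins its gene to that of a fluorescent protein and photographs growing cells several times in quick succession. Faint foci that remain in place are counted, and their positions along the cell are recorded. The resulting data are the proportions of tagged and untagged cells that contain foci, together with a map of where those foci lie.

Neither strain in this comparison contains free fluorophore. Yet weakly expressed fluorophore alone can form apparently immobile foci, where forks are expected, in nearly a third of cells, although untagged cells show hardly any. Therefore, delete the target's coding sequence from the fusion, retain its expression signals, and accept only a repeatable surplus over this strain as evidence of binding. Establish replication dependence with non-replicating cells, and calibrate sensitivity with replisome subunits of known stoichiometry. Because experience varies among laboratories, investigators should determine the background for their own strains and microscope.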